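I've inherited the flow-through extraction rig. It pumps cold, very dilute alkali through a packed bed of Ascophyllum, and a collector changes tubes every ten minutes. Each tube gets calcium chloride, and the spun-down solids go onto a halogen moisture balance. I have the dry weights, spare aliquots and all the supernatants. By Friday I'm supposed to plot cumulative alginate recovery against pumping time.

Most people would simply add up the dry weights. But this weak alkali frees fucoidan more readily than alginate, and calcium isn't selective, so my curve might be severalfold too high. Only analysis will tell me how much.

I'll prepare washed pellets from the spares and ethanol-precipitate the supernatants to catch escaped alginate. After hydrolysing both beside a known alginate, I'll measure fucose and both uronic acids by chromatography. For each solid, I'll take dry mass × 0.907 × the recovery-corrected mannuronic plus guluronic fraction, and plot the running total.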